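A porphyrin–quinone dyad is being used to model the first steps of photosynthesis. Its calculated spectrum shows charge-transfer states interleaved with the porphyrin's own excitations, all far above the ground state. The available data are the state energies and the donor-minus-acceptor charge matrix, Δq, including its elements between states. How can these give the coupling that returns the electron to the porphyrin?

Calculated states are mixtures of charge-localized states, in which Δq is ideally diagonal. Diagonalizing Δq therefore undoes the mixing.

For two states, the rotation satisfies tan 2θ = 2Δq₁₂/(Δq₁₁ − Δq₂₂), giving |V| = |ΔE sin 2θ|/2. At small angles, |V| ≈ |ΔE Δq₁₂/(Δq₁₁ − Δq₂₂)|.

Now let the charge-transfer state borrow amplitude c from a local excitation L. Its element with ground state 1 gains roughly cΔq(1,L), which the wide gap multiplies. Purity falls only by c², so it offers little warning. This probably explains why pairwise recombination couplings can be 30–100 times too large while separation couplings shift at most about threefold either way.

The remedy, multistate fragment charge difference, undoes all the mixing together. Diagonalize Δq over the ground state and every low-lying excitation, including bright ones. Group eigenvalues near 0 as neutral and near ±2 as charge-transfer. Rotate the diagonal energy matrix into this basis, rediagonalize within groups, and read the couplings between groups.

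Findings vary among laboratories, so enlarge the state set until the couplings converge and check the difference yourself.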